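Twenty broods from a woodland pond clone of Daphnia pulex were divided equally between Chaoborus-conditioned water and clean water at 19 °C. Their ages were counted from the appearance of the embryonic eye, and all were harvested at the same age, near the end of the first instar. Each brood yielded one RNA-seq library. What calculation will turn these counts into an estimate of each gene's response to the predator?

Usually one subtracts group means, but that includes molt differences, which can exceed the cue's effect even at identical ages. If `log expression = a + b × cue + c × phase`, subtraction gives `b + c × (mean phase gap)`. Replication cannot shrink a systematic gap.

Therefore, reduce it by assigning sub-stages from expression clusters and the premolt markers kkv and nvd1, then comparing within sub-stages where both treatments are replicated. Absorb the remainder by fitting `~ phase + treatment`, with phase the first principal component of the markers' variance-stabilized counts. Recovering b requires overlapping phases.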